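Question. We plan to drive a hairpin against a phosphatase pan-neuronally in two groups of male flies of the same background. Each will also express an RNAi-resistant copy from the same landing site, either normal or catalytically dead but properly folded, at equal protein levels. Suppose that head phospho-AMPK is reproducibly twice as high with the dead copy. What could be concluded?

Model answer. A modest rise obtained with an introduced tool could reflect the tool's general effects. Empty nanodisks, for example, can expand blood progenitor cultures, flattering any cargo compared only with buffer. Similarly, neuronal hairpins can raise head phospho-AMPK two- to threefold without a fly target, which is why driver-only comparisons need a driven non-targeting hairpin.

Such confounding requires the groups to bear unequal burdens. Here both express the same hairpin and the same amount of added protein, and differ only in catalysis. The direct comparison therefore stands. Report the ratio with its confidence interval, and conclude that in these flies the phosphatase's activity lowers head phospho-AMPK, directly or indirectly.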